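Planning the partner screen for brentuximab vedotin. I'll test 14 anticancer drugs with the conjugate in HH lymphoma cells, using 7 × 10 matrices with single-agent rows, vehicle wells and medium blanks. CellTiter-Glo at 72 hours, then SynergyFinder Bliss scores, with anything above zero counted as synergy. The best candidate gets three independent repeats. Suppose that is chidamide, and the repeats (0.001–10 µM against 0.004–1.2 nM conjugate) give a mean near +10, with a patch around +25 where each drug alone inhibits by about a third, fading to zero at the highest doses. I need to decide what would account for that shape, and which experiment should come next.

Let's follow the signal from drug to score. The conjugate binds CD30, enters lysosomes and releases MMAE, which arrests mitosis and kills cells. Surviving cells supply ATP, which becomes light and then fractional inhibition. Chidamide could act on delivery or on the readiness to die. It could also lower ATP per cell, but a constant proportional reduction is already absorbed by its single-agent row. Only a combination-specific drop would mislead us, and that is less likely than extra cell loss at 72 hours.

Next we turn inhibition into a score. Two drugs each inhibiting by a third give a Bliss expectation of about 56%, so +25 means about 81% observed. Could simple dose addition do that? Doubling an equivalent dose gives 50% with a Hill slope of one and 67% with a slope of two. We would need slopes near three, which is unusually steep, and our single-agent rows can confirm that. Bliss also suits these distinct mechanisms. The zero threshold is permissive for screening, but a patch this large in independent repeats is well beyond marginal.

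We therefore most likely have real, moderate synergy. It peaks where both drugs are active and cells remain to be killed, then fades because expected inhibition approaches 100%, leaving no room for excess. Next we should run vehicle, each drug and the combination at the peak doses, measuring annexin V, viable counts and cell cycle over 24–72 hours. Adding equally effective free MMAE and measuring surface CD30 will help separate improved delivery from sensitisation to the payload.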